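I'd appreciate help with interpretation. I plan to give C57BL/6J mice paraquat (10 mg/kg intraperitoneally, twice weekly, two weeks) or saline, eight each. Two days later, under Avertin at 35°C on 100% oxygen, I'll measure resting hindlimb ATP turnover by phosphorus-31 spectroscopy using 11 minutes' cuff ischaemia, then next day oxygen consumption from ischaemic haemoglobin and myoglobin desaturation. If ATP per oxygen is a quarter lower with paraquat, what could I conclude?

The obvious reading is that paraquat has made resting muscle mitochondria less well coupled. Phosphocreatine breakdown during ischaemia gives ATP demand, early desaturation gives oxygen use, and a ratio a quarter lower means about a third more oxygen is consumed per ATP.

What could undo this is that paraquat itself consumes oxygen by redox cycling, without making ATP. However, enough would have to remain in muscle to add about a third to its resting oxygen use. Most of each dose leaves in urine within a day, and you measure oxygen three days after the last injection. The traces left in muscle are very unlikely to sustain that flux. Anaesthetic, temperature, inspired oxygen and measurement order are shared by both groups.

The straightforward reading therefore holds, provided the difference is clear against the variation between mice. Report both fluxes, to show whether oxygen use rose or ATP turnover fell. You can conclude that paraquat treatment lowered the coupling efficiency of oxidative phosphorylation in resting hindlimb muscle by about 25%.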